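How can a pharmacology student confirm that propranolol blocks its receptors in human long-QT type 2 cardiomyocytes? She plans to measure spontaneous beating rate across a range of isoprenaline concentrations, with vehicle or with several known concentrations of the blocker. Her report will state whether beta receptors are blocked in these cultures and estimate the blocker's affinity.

Begin with what generates the measurement. Isoprenaline binds beta receptors, their activation raises cyclic AMP, and the cells beat faster. Propranolol competes for those same receptors.

This would be an incomplete test of protection from sympathetically triggered arrhythmia. In innervated KCNH2-mutant muscle, nicotine under atropine provokes irregularity that isoprenaline misses, and 1 µM propranolol slows beating without preventing it. The student's claim, however, concerns receptor blockade itself. Isoprenaline probes exactly that, and the usual analysis follows.

1. Let A be the agonist concentration and KA its dissociation constant. At equilibrium, the fraction of receptors occupied is A / (A + KA).

2. Add a competitive blocker at concentration B, with dissociation constant KB. Agonist occupancy becomes A / [A + KA(1 + B/KB)].

3. Assume that equal agonist occupancy gives an equal rate response. Restoring any given response then requires multiplying the agonist concentration by r = 1 + B/KB. Rate need not be proportional to occupancy for this to hold.

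4. Obtain r from the recordings. Equilibrate cultures with vehicle or blocker, record baseline rate, and increase isoprenaline until the response levels off. Fit each curve, then divide the EC50 with blocker by the EC50 with vehicle.

5. Rearrange and take logarithms to obtain log(r − 1) = log B − log KB. Plot log(r − 1) against log B. Simple competition predicts a straight line of slope one, crossing the horizontal axis at log KB.

6. Check the assumptions. The curves should shift rightward in parallel and retain their maximum, and the plotted slope should be compatible with one before the intercept is read as an affinity.

Every term describes the drugs and the cardiomyocytes' receptors, so neuronal stimulation is unnecessary. She should proceed with isoprenaline and, if those checks hold, report beta-receptor blockade with the estimated KB.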